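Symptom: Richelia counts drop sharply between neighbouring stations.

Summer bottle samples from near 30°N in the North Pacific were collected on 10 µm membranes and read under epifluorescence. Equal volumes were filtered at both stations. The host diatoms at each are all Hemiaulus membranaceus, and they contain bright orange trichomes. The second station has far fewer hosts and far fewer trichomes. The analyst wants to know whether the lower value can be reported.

Check the host species. Filters can give false lows in this region's Hemiaulus hauckii blooms, where Richelia may fluoresce only red and must be sought in live cells crushed on glass. These hosts are H. membranaceus, whose symbionts show orange on membranes, as they do here. The decline simply follows the decline in hosts.

Report the direct count. Divide the heterocysts counted by the litres filtered, scaling up if only part of the membrane was read, and give the usual counting uncertainty. These samples need no further preparation.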